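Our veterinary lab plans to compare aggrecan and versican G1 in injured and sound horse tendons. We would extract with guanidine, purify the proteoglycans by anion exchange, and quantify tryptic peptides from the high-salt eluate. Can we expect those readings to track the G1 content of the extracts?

They may not. In aneurysmal human aorta, high-salt fractions give less G1 signal than extracts. The column removes cleaved versican G1 there, and probably cleaved aggrecan G1. For tendon, treat this as a risk. Reserve some extract, and immunoblot equal protein amounts of deglycosylated extract, flow-through, and early and late peaks from two or three tendons per group, looking for small G1 bands depleted from the late peak. Report domains separately, because totals can mask losses. Unless G1 is mostly in large species enriched in both groups' late peaks, quantify it in unfractionated extract.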